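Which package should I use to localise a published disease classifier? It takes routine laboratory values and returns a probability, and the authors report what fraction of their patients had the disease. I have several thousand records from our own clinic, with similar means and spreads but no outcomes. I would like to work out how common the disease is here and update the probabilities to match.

No package can reliably replace confirmed diagnoses. Expectation-maximisation and confusion-matrix inversion need cases and non-cases each to look the same as in the original population. Similar summaries don't guarantee that, and small mismatches can make these methods worse than averaging predictions, which is itself unreliable.

Get a random sample of your eligible patients tested, about 100 for ±10 percentage points or 400 for ±5. Add the log-odds of your measured prevalence to each prediction's log-odds, and subtract the log-odds of the training prevalence. Then check calibration against held-out diagnoses.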